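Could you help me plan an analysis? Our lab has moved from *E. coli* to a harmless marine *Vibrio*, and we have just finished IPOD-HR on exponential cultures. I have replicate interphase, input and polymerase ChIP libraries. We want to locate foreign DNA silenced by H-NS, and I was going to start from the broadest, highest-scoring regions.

The move to *Vibrio* is what matters here. In *V. cholerae*, AT-rich foreign DNA overlapping H-NS sites is often depleted from the interphase, while high-scoring domains are GC-richer and favor metabolic genes. Your plan could miss many targets.

Run your caller twice, the second time on sign-flipped scores with new thresholds, and keep both lists. Accept only troughs already present in IPOD versus input, since polymerase subtraction can create false ones. Treat quiet, reproducible troughs as your leading candidates, then verify them by H-NS ChIP or deletion, because the sign needs establishing in your species.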